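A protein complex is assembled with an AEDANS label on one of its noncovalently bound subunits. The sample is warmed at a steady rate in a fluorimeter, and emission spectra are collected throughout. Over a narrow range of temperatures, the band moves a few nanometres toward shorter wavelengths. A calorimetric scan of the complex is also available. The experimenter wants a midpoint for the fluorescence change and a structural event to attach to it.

Begin with where the light comes from. Each dye molecule reports its immediate surroundings, and a subunit that leaves the complex still supplies surroundings of its own.

Let B and F be the intensities from equal amounts of bound and free labelled subunit. If these are the only states and a fraction f is free, then at each wavelength:

I = (1 − f)B + fF.

Exciting at 365 nm and taking a ratio across the peak gives:

L = I450/I535 = [(1 − f)B450 + fF450]/[(1 − f)B535 + fF535].

Differentiating shows that dL/df has the sign of F450/F535 − B450/B535. Release therefore shifts emission blue whenever the free subunit is the bluer emitter, as a myosin essential light chain can be. Since burial can do the same, direction alone cannot identify the event. The procedure follows from this.

1. Measure F and B before heating. They predict the sign and approximate size of a release signal. If they match, release alone cannot explain the step.
2. Normalize L between its baselines and fit the empirical curve P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], with midpoint T0.5 and width d.
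3. Heat the free subunit alone, because the argument assumes that F has no transition of its own.
4. Move the label to sites near and far from the interface. Wholesale release or unfolding should give similar midpoints.
5. Test for a third, aggregated state by adding an equal mass of αB-crystallin. If aggregation is delayed, a release step should stay put.
6. Look for free subunit directly. Cool aliquots taken during heating, spin at 140,000 g for 20 minutes and run the supernatants on gels. Trapping in aggregates can make f look too small.
7. Compare with calorimetry and chaperone-free tryptophan fluorescence at the same heating rate to identify the melting domain.

Agreement supports probable release accompanying that domain's unfolding, without establishing which happens first.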